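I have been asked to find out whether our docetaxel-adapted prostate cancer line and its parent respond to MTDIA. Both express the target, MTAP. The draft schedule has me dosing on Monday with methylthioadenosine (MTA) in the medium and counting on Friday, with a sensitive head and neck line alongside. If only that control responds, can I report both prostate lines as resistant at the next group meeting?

Friday gives me just four days, and at that point prostate lines that are sensitive to MTDIA plus MTA still look resistant. Their IC50 drops over a thousandfold by day 12, reaching the nanomolar range. A good result from the head and neck cells would reassure me about my drug stock, but their timing does not carry over. I should allow the adapted line the same time as its parent.

I need a 12-day calendar, then. I will plate triplicates at 125,000 cells per well in six-well plates and dose a day later, using vehicle and 1 nM to 1 mM MTDIA, with and without 20 µM MTA. That includes MTA-only wells as my baseline for the combination. Medium and compounds get changed every 48 hours. Every 96 hours I will trypsinize, count roughly 2% with trypan blue, and put the rest into larger vessels.

Even day 8 could mislead me. I will present any earlier counts as interim, and classify both lines from their day 12 absolute IC50s, stating the duration and MTA concentration.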